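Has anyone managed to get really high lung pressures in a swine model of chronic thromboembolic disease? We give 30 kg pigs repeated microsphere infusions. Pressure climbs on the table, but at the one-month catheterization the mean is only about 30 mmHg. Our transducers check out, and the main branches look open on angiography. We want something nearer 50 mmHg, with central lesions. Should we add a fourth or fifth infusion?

Your angiogram explains the trouble. Spheres travel to the periphery, so further infusions will not build central lesions. Switch to long silk suture by itself, which probably tangles and so stays in the large branches. Keep it long, because adding 1.5–3 cm bits to beads tends to leave hypertension mild while still endangering the right ventricle.

Put a single sterile 15 cm length of size 0 silk in a 10 mL saline syringe and push it briskly through a long 6 Fr pulmonary sheath. Repeat, typically for 15–30 lengths. Do the left side in week one, the right in week two and the left in week three, leaving the right cranial lobe open.

Watch mean pulmonary pressure as you inject, and finish those sessions above 40, 45 and 50 mmHg, respectively. Break off sooner for a drop in cardiac output, a systemic mean below 60 mmHg or total occlusion. Some pigs may still die.

About 50 mmHg is a reasonable expectation four weeks afterward, although this is not widely replicated. If you fall short, find the silk by angiography or necropsy before adding anything else.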